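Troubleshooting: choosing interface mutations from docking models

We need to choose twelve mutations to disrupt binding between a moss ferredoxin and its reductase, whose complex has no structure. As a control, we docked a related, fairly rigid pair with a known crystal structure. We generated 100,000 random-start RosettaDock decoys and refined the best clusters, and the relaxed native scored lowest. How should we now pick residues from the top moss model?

Recheck the control first. Short random-start searches can miss false funnels deeper than the native, making faulty scoring look correct. Polishing clusters or comparing halves of the run cannot exclude unvisited basins.

Generate competitors with four independent low-resolution, rigid-body replica-exchange simulations at three temperatures, spanning mostly bound to mostly unbound. Discard the hottest level and interchain scores above +10, then refine everything else and the native identically. Choose mutations, provisionally, only if replicas repeatedly bind and unbind, simulations agree, and the native's interface energy stays clearly lowest. A clearly deeper false basin means failure.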